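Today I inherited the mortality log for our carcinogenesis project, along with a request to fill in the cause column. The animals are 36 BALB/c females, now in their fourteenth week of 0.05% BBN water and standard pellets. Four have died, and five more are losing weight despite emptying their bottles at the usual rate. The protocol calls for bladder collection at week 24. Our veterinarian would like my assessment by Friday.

Writing “toxicity” is tempting, since females supposedly get tumors late. But in BALB/c females on chow, this dose usually produces invasive cancer of the renal pelvis or ureter by weeks 17–20, while the bladder usually has none. Our collection plan would miss it.

I will enter “suspected upper tract urothelial carcinoma, pending necropsy.” Every mouse, including any saved carcass, needs both renal pelves and complete ureters sectioned alongside the bladder. I will request welfare checks today and an endpoint around week 17. If the thin mice lack invasive tumors, I must look elsewhere.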